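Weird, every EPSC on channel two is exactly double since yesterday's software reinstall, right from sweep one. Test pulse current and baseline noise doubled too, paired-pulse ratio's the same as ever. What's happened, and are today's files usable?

This is almost certainly a scaling error, with the reinstall leaving channel two's scale factor mismatched to the amplifier gain. A biological change wouldn't double the EPSCs, test pulse and noise together. Today's files should be usable once corrected.

Check these in order:

- Gain telegraphing may be off or assigned to the wrong channel. Re-enable it and confirm that the software follows a gain change.
- The manual scale factor may have reverted to a default. Compare it with an old file header. Entering 0.5 V/nA when the amplifier delivers 1 V/nA would do exactly this.
- The amplifier's output gain may have reset without the acquisition software knowing. Restore your usual value.

To confirm, run a model cell on both channels. A 10 mV step across 10 MΩ should give 1 nA. Check the command scaling too, since a doubled command would mean your holding potential was wrong, which rescaling can't repair.

If only the current scaling is off, halve channel two's currents in copies of all files since the reinstall and note the correction. Recalculate series resistance, input resistance and capacitance, rerun any event detection with a fixed threshold, and check the largest responses for clipping. Ratios and kinetics are unaffected. Series resistance will have read half its true value, so recheck which cells pass your cutoff.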